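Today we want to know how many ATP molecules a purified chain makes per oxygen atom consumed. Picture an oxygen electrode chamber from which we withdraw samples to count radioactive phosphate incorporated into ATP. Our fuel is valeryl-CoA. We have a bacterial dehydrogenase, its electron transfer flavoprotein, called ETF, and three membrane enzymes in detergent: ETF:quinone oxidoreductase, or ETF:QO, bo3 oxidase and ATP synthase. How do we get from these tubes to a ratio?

An oxygen trace reports electron flow whether or not the membrane holds a proton gradient. So if you squirt ETF:QO onto ready-made vesicles, your denominator looks healthy while your numerator may collapse. Expect trouble from about 0.5 µM, most likely from escaping protons. Yes, the NADH dehydrogenase NDH-2 works when added at 1 µM, even from the same detergent. You cannot extend that to another protein. Put ETF:QO in before the detergent comes out.

Here is how. Make 100 nm liposomes from 60 parts DOPC, 20 DOPG, 10 DOPE and 10 cardiolipin by weight, plus 15 nmol ubiquinone-10 per milligram. Your buffer is 10 mM HEPES, pH 7.8, with 50 mM KCl. Take 400 µL at 10 mg/mL, add sodium cholate to 0.5%, and ice it for ten minutes. First add 200 µg synthase, second 35 µg oxidase, and third 120 µg ETF:QO. Adjust to 500 µL and allow fifteen minutes at 4 °C. Now strip the cholate on a chilled desalting column, centrifuge for an hour at 100,000 × g, and recover the pellet in 200 µL.

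Set your chamber to 32 °C, with 3 mg/mL lipid, 2 mM ADP, 10 mM labelled phosphate and 12.5 mM magnesium chloride. Try 4 µM each of ETF and dehydrogenase, and start with 5 mM substrate. An unstable substrate should be made enzymatically on the spot.

Then ask three questions. Do NDH-2 and NADH give as much ATP as in vesicles built without ETF:QO? Does oxygen uptake depend on acyl-CoA? How much labelled ATP vanishes with gramicidin? Only that portion enters your ratio. It will be small, and a sluggish dehydrogenase may give none.

Finally, our concentration limit rests on little evidence, so find yours by titrating late additions into the NADH control.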